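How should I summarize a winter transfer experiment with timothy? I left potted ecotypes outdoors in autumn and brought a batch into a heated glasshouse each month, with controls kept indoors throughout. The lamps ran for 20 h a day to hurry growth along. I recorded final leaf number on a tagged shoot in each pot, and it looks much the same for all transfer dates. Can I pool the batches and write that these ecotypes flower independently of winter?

That sentence could describe an ecotype as independent of winter when it cannot head without cold at 16 h. Whether chilling comes from weather or a cabinet, timothy can respond strongly while its leaf number hardly changes. Your lamps matter too, since northern types can flower unchilled under 20 h days. For now, report the requirement as undetermined.

To settle it, measure flowering as follows.

1. Give vegetative plants 0, 2, 10, 12 or 15 weeks at 4–6 °C under short days. Borrow a cold room if possible, and stagger entry so that everyone's pots come out on one date. Monthly transfers mix chilling time with seasonal changes in the glasshouse.
2. Include northern and southern references of known behaviour, because origin alone is only a rough guide.
3. Grow everything at 15–20 °C with 16 h days. Keep 20 h only as an extra treatment, to ask whether long days substitute for cold. Avoid 12 h, at which even chilled plants may not flower.
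4. Note heading dates and the share of plants heading over roughly 100 days, and report those that never head. Should none head, try again with longer days.
5. Score each tiller as vegetative, elongating or generative. Unchilled northern plants often make stems with palpable nodes and a vegetative tip, so cut open uncertain ones.
6. Work out the generative percentage for main and side tillers separately. Main tillers are satisfied sooner, so one tagged shoot can understate the need. Saturation is where more cold improves neither these percentages nor heading date.

An ecotype is unresponsive if the controls head as quickly and fully as chilled plants, facultative if chilling brings earlier or more heading, and cold-requiring if only chilled plants head. Attach the photoperiod to each verdict.

The evidence for this recipe is modest and comes from greenhouses. Make sure your references differ as expected, and run it twice, since the same line can behave differently on another occasion.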